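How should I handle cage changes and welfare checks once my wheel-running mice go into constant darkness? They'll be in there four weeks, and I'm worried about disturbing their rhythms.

Do daily checks with an infrared viewer and change cages as rarely as welfare allows. A fresh cage can shift the clock through arousal and extra running, even in total darkness.

1. Agree the schedule with your vet and animal care staff beforehand, including who checks at weekends and the criteria for removing an animal.
2. Give clean cages two or three days before darkness begins, with ample food, water and bedding. Choose short-fibred nesting material that won't jam the wheel, and record starting weights.
3. Check animals, food, water and wheels daily without opening cages. Vary the time widely so your visits don't become a 24-hour cue.
4. Use infrared goggles, ideally with 940 nm illumination. The fallback is a brief, indirect red light, above about 650 nm and below 1 lux at the cage, because mice do respond to brighter red light.
5. For singly housed mice, plan one change at about two weeks, if your facility permits. Keep the same wheel and transfer the nest and some dry bedding. If weekly cleaning is required, replace only the soiled patches. Change wet cages immediately.
6. Time that change for early in each mouse's active phase, when arousal shifts the clock least. Read this from its actogram, since a mouse with a 23.5 h period will be starting seven hours earlier after two weeks.
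7. Review wheel counts every day. A sudden drop needs a prompt look, as it can mean illness, a failed bottle or a stuck wheel. Weigh at the cage change, or sooner if concerned, with the balance display shielded.
8. Log every disturbance, and fit period separately before and after the change if onsets jump.

Before starting, sit in the dark room for 20 minutes to find light leaks and equipment LEDs. Cover the light switch, disable the lighting timer and leave a light logger running beside the cages.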